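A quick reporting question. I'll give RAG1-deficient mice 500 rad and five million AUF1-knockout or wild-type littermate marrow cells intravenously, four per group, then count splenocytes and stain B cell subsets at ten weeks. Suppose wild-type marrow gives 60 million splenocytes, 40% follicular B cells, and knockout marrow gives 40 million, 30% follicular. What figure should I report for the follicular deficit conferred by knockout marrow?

The first thing I notice is that 500 rad is sublethal, so some host haematopoiesis will survive and these spleens will be mixtures of donor and recipient cells. Could host cells blur the follicular count? They would have to be able to become follicular B cells, and RAG1-deficient cells cannot rearrange their immunoglobulin genes. Every mature B cell is therefore donor-derived. Host myeloid and NK cells can dilute the percentage, but multiplying by total cellularity removes that effect. Both groups also get the same irradiation and cell dose, and ten weeks is long enough to fill the follicular compartment.

So I would work in absolute numbers, taking your percentages as fractions of all splenocytes. Wild-type marrow gives 60 million × 0.40, or 24 million follicular B cells. Knockout marrow gives 40 million × 0.30, or 12 million. The fall from 40% to 30% is only a 25% relative reduction, and it understates the deficit because the knockout-reconstituted spleens also contain a third fewer cells.

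Calculate the count for each mouse before averaging, and show all four values per group with a confidence interval for the difference. Frequency and total cellularity can go alongside as supporting data.

The figure to report is a 50% reduction in splenic follicular B cells with AUF1-knockout marrow, 12 million versus 24 million per spleen at ten weeks.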